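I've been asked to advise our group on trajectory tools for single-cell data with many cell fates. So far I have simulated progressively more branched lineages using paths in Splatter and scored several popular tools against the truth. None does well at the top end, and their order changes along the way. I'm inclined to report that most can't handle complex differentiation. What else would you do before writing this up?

I would audit the test data, since their quality may be falling along with your scores. Splatter can send a new lineage through territory that another already occupies, and each added split makes this likelier. Some tools readily jump across these contacts while others resist, which can reshuffle a ranking.

Start by linking each cell to its nearest neighbours. Record what fraction of links join lineages that do not meet at any true branchpoint. Do this on normalized expression and on each tool's reduced coordinates. Contacts present everywhere come from the simulation, while those peculiar to one projection implicate that projection. This number has no established cutoff, so read it alongside plots coloured by true lineage.

Next, see at what amount of branching the contacts stop being rare. Draw your main conclusions below that point, and describe the other datasets separately.

Finally, generate a second series with a simulator that works differently, keeping the number of cells on each branch unchanged, and audit it too. Report a weakness on complex differentiation only where the decline remains on properly diverging trees across simulators.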